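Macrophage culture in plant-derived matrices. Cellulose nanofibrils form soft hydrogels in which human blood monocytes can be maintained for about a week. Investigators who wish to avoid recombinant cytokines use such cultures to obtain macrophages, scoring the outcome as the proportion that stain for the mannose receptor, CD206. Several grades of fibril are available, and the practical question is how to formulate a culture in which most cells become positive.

CD206 induction depends strongly on which anionic group the fibrils carry. With stiffness and substitution alike, phosphate yields roughly four positive cells in five, carboxylate half that, and sulfate about one in four. A generic negatively charged product, normally carboxylated, therefore sacrifices much of the yield.

Begin with 0.5% phosphorylated gel. Introduce salts as one measure of 10× PBS per 19 of gel, and concentrated cells as one measure per 20, leaving the network almost undiluted. These expectations have a narrow evidence base, so check unfamiliar material against untreated and M-CSF/IL-4 cultures from the same donor.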